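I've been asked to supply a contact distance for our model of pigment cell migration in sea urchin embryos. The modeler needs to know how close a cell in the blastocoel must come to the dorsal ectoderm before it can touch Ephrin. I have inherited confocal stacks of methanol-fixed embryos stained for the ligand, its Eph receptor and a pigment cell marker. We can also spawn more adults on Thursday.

I should take this distance from new embryos fixed for 20 minutes in formaldehyde made up in cytoskeleton-stabilizing PEM buffer. Most Ephrin signal sits on cytonemes, fine basal projections that methanol fails to keep. The inherited stacks could show perfectly credible dorsal staining and still leave my estimate up to 15 µm short. Formaldehyde in seawater or PBS would do the same.

On Thursday I'll drain the calcium-rich seawater from whatever cultures are ready and add at least 20 volumes of fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, at room temperature. Those amounts and that temperature are just general practice, so I'll first look for long projections in phalloidin-stained spares. I also need to check that both co-stains tolerate PEM.

After gentle washing and staining, I'll image profiles with at least 15 µm of blastocoel and measure from the basal surface to the tips of threads containing both Ephrin and actin. I'll tell the modeler that this gives possible contact range, without proving that signaling happens there.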